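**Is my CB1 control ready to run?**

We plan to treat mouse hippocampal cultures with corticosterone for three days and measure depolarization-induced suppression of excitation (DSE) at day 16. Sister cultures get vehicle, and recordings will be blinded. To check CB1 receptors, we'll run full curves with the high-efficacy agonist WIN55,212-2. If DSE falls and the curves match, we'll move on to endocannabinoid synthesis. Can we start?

**Best answer**

You are letting one very effective stimulus vouch for a whole component. When a response needs only part of the available machinery, much can be lost before the response changes. Hearing researchers meet something similar: sounds emitted by an old mouse's inner ear can stay almost youthful despite extensive loss of the cells that generate them, possibly because the survivors suffice.

WIN probably needs only a small share of your receptors. You could therefore clear damaged receptors and spend months investigating healthy enzymes.

WIN's curve, including its EC50, can stay unchanged through a loss of CB1 function that nearly abolishes DSE. Labs' results on this are mixed, so check your own cultures by adding two agonists. Apply the endocannabinoid 2-AG at roughly 0.1–10 µM, which bypasses synthesis, and the partial agonist THC at 0.01–1 µM. Stimulate at 0.1 Hz, and compare EC50 and maximal inhibition between groups. Weaker responses to both indicate impaired CB1 signaling, whatever WIN does. Turn to endocannabinoid supply if DSE falls while all three responses remain normal.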